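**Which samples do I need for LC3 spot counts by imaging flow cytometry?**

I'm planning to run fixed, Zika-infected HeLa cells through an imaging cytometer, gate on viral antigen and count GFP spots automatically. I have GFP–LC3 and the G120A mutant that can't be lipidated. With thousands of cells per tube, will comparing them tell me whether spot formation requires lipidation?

**Best answer**

The natural first move is to overlay the two wild-type histograms, but that misleads however many cells you collect. Zika-infected wild-type HeLa cells show very few G120A spots, while infected ATG5 knockouts, which cannot lipidate LC3, show spots with both constructs.

Run each construct in knockout and parental cells, each with its own mock tube. Gate on matching GFP intensity, subtract mock counts, and stain p62 and a replication-membrane marker to distinguish aggregates. If both constructs gain membrane-associated spots in knockouts, conclude that those spots form without lipidation.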